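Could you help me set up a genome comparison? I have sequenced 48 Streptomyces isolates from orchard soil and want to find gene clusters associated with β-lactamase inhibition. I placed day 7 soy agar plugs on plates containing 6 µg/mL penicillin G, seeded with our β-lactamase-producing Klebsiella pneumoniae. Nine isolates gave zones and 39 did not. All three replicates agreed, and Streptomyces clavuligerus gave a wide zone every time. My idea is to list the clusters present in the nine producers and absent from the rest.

All 39 of your negatives were scored at 6 µg/mL penicillin, a dose suited to strong clavulanic acid producers. A weak producer can look blank there, probably because partly inhibited enzyme still destroys enough penicillin to protect the lawn. Neither replication nor a wide S. clavuligerus zone checks for this. One hidden producer among the 39 could make your filter discard the very cluster you want, so settle the labels first.

1. Regrow all 48 on soy agar. Sample around days 7–8, and earlier and later if possible, since activity can be transient.

2. Pour matched indicator plates at 0, 6 and 60 µg/mL penicillin G by adding 0, 10 or 100 µL of a 60 mg/mL stock per 100 mL of agar. This step matters most.

3. Check that the lawn is confluent at 60 µg/mL and that sterile plugs give no zone. If it thins, titrate to the highest dose allowing even growth. Include a weak producer if you have one.

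4. Score penicillin-dependent zones at both doses as candidate inhibitors, and zones only at 60 as weaker or scarcer candidates. A zone without penicillin indicates an antibiotic, which may mask an inhibitor, so leave those isolates unresolved. Record blanks as "not detected," with medium, age and doses.

5. Confirm that extracts of hits block nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent control. Extract with methanol, since ethyl acetate can miss polar inhibitors.

6. Test for clavulanic acid by HPLC of imidazole-derivatized aqueous extracts, because strains making none can still give zones.

Then compare genomes with strong, weak and not-detected isolates kept separate, allowing that an undetected isolate may carry an unexpressed cluster. The evidence for 60 µg/mL is narrow, so treat it as a starting point. Only your retest will show how many labels change.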